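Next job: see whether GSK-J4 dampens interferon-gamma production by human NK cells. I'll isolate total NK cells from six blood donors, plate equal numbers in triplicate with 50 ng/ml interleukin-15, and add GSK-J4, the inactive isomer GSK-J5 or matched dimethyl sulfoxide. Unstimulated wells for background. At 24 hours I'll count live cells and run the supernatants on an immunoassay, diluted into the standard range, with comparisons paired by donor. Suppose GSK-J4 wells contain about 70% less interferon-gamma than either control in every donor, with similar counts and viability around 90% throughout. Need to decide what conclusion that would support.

Less cytokine in a supernatant could simply reflect fewer functioning cells. To explain a 70% fall, however, roughly two thirds of the cells would have to be lost, which the similar counts and 90% viability exclude. Natural killer cells also divide little within 24 hours, so unequal expansion is negligible. Selective loss of a small, highly productive subset such as CD56-bright cells could escape a total count, but it would have to be extensive in every donor while sparing the rest, and nothing here suggests that.

The other consideration is attribution. GSK-J5 and dimethyl sulfoxide control for solvent and for general effects of the chemical scaffold, including most plausible assay interference. They do not control for other activities peculiar to the active isomer, such as inhibition of related demethylases. That limits claims about the target, but does not affect whether the compound works.

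The result would support the conclusion that GSK-J4, at the concentration tested, reduces interferon-gamma release from interleukin-15-stimulated human natural killer cells by about 70% over 24 hours, without appreciable cell loss. This is consistent with a role for JMJD3 and UTX, although establishing that mechanism would need independent evidence such as genetic depletion.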